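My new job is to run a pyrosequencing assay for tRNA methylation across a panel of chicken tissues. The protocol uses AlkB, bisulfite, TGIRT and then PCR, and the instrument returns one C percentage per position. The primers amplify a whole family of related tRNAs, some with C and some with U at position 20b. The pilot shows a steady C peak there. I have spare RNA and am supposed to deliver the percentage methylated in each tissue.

Normally I would divide the C percentage by the C-encoding share, but that assumes the U members contribute no C. They may carry acp3U, which resists AlkB and makes TGIRT produce apparent C. Pyrosequencing pools those molecules too.

I will sequence individual molecules from AlkB-only RNA and identify members without using 20b. That gives me each tissue's C-encoding share, f, and U-to-C miscall rate, e. Unless the peak clearly exceeds (1−f)·e, or persists in independently identified C members after bisulfite, I will report probable uridine misincorporation and give no methylation percentage.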